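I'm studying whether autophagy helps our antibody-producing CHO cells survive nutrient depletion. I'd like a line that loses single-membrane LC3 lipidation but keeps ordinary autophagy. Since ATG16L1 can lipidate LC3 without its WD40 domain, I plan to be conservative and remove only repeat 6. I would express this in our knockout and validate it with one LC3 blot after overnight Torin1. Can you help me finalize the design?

Use the hamster equivalent of K490A instead. Dropping one repeat leaves a broken propeller that can abolish canonical lipidation and block FIP200 binding despite an intact site. Dropping the whole domain is gentler, yet can postpone induction by hours and reduce resting turnover, both of which your overnight blot could miss. Compare expression-matched full-length, substituted and domain-free lines alongside the knockout at 0, 1, 3, 6, 12 and 24 hours, with and without bafilomycin. Measure untreated long-lived protein degradation too. Reports conflict, so confirm these expectations in CHO cells.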